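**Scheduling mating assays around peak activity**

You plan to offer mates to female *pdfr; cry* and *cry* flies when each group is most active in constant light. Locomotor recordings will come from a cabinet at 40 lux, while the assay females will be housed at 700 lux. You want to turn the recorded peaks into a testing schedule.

The recording cabinet is much dimmer than the assay housing. In males lacking CRY and PDF signaling, brighter constant light moves the peak by hours while *cry* controls stay nearly fixed. Whether females do likewise is unsettled, so check before transferring the times.

Record background-matched females side by side at 40 and 700 lux, measured at the tubes. Fit each fly's day-two cosine peak and take circular means where peaks cluster. If the times agree across intensities, keep your schedule. If they differ, start with the times measured at 700 lux.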